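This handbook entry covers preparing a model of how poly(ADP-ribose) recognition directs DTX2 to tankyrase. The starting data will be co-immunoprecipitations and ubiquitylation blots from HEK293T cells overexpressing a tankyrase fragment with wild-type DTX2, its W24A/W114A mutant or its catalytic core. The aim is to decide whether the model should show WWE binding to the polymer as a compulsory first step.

A quick reading would draw that step as compulsory, because the mutant does not induce modification and the core does not bind. Yet overexpressed DTX2 without either WWE domain binds and monoubiquitylates the fragment in these cells.

1. Build 176-622 before drawing the model. It removes the WWE region alone, whereas the 384-622 core also loses the proline-rich region.
2. Express it beside wild type, the point mutant and empty vector at two or three doses. Compare signal above background at matched soluble protein, so that abundance cannot pass for activity.
3. Assay binding by co-immunoprecipitation and modification by tagged-ubiquitin pull-down blotted for tankyrase, since one does not guarantee the other. Include C412A/C415A to check dependence on the added ligase's RING.
4. Keep a possible WWE contribution in the model. The isolated domains bind tankyrase, and an active deletion does not reveal what intact DTX2 uses.
5. Label the model as describing overexpression in cells with native DTX2, because that is where the deletion is known to work. Draw a route to modification that does not need the added ligase's WWE domains.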